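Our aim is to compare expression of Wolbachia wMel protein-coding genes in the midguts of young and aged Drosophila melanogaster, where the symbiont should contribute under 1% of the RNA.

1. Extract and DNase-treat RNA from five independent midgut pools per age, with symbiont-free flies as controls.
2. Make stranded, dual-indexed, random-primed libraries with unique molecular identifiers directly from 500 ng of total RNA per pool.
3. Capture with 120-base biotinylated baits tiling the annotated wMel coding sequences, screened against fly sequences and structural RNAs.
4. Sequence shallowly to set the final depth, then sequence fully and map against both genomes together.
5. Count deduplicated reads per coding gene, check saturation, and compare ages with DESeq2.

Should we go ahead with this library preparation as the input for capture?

Most of the 500 ng will be fly ribosomal RNA, and random priming will copy it along with everything else, so my first concern is whether enough symbiont message reaches the baits. If wMel supplies 0.1% of the RNA and a few percent of that is coding, I get roughly 15 pg, or tens of millions of gene-length molecules. Even with substantial losses during conversion, I would expect useful counts for moderately and highly expressed genes. Weak genes may be sparse, but the molecular identifiers and saturation check will show that limit.

Next I wonder whether the ribosomal fragments could come through capture. They could bind baits directly, but the screening largely removes that route. They could also stick to beads or attach to targets through shared adapters, which ordinary blockers and stringent washes suppress. Whatever survives mainly costs reads, and the shallow run measures that cost. Joint mapping and the symbiont-free controls cover the risk of counting fly fragments as bacterial expression.

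Would removing the ribosomal RNA first help? Poly(A) selection would discard most of the bacterial messages. Depletion could improve the fraction on target, but it adds handling losses and possible off-target removal while the scarce transcripts are still unamplified. Capture already selects against the same material after they have been tagged and copied, so I see little to gain.

Wolbachia DNA would be a more deceptive contaminant, since it would bind the baits perfectly and be absent from the control flies. However, the samples are DNase-treated, and substantial carryover should show up as poor strand specificity. Differences in bait efficiency should largely cancel because each gene is compared with itself across ages. Older guts may carry more bacteria, but DESeq2 normalization on the wMel counts should absorb that overall shift, leaving changes relative to the rest of the symbiont transcriptome.

I am fairly confident that this preparation suits the aim. Go ahead with the total RNA libraries as planned.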